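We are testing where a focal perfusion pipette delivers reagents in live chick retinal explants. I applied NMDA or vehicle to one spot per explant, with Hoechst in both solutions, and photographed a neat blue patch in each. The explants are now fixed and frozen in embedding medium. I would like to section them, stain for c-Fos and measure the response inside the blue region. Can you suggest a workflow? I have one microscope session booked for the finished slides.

Book another session before you stain, because you need to image the patches on dry sections. Hoechst given to live tissue can still be sharply confined after cutting, then spread to all nuclei on contact with buffer or mountant. Your finished slides could exaggerate the pipette's reach or show no patch at all.

Cut serial sections through each patch. Thaw the slides inside a closed container with desiccant and let them air-dry protected from light. With nothing on the tissue, not even a coverslip, capture the Hoechst and the full outline. Check the patch against your explant photograph before going further.

Now stain for c-Fos, counterstaining if you wish. Match each new image to its dry counterpart by edges and tears, keeping the c-Fos channel hidden. Carry over the patch center, draw equally sized regions much wider than your alignment error, and compare positive area per tissue area between NMDA and vehicle.

Keep neighboring sections dry as backups. This behavior is known only qualitatively from tumor slices, so image one spare retinal section before and after adding PBS.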